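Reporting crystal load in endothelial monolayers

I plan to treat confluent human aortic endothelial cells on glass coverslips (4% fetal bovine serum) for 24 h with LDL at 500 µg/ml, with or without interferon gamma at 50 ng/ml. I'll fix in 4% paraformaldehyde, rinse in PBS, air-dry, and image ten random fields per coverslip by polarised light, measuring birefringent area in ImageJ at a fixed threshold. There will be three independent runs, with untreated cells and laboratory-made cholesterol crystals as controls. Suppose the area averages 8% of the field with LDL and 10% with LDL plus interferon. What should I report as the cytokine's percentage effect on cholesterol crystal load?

You cannot give a percentage for cholesterol crystal load from this preparation. You could report only that birefringent area rose by two percentage points, or 25% in relative terms.

Drying PBS leaves birefringent phosphate deposits, and drying lipid-loaded cells can crystallise lipid that was not crystalline in culture. Untreated cells help estimate the salt background, but cannot reveal drying artefacts that depend on LDL loading. Background also changes the arithmetic: if it covered 4% of the field, the increase would be 50%. Your reference crystals show only that cholesterol is detectable.

Image the coverslips wet, preferably at 37 °C to reduce cholesteryl ester birefringence, subtract untreated background, and confirm that ethanol removes the signal.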